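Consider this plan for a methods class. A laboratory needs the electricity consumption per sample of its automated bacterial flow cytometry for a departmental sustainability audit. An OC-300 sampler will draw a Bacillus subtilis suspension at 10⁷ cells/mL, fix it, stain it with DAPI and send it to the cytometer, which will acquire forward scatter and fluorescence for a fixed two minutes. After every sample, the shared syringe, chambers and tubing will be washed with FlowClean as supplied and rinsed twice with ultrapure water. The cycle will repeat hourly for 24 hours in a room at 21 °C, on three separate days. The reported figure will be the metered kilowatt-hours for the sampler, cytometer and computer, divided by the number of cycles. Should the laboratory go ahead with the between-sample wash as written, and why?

The quantity sought is electricity per cycle, so the wash matters only if it makes the metered cycles consume differently from routine ones.

The most obvious worry is that residual FlowClean could survive two rinses and damage cells or alter DAPI fluorescence. That could matter for a biological measurement, but acquisition lasts a fixed two minutes. Fewer or dimmer events would not keep the lasers, pumps or computer running longer, as they might if acquisition stopped at a target count. Carryover of cells or dye is irrelevant for the same reason.

Could inadequate cleaning cause blockages and repeated cycles? A suspension of 10⁷ cells/mL is a modest load, and the lines are cleaned after every sample, leaving little opportunity for fouling. The cleaner is intended for cytometer fluidics and is rinsed out each time, so damage sufficient to change power draw over three days is implausible.

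Could the wash inflate the figure? It uses electricity, but it is part of processing each sample and belongs in the total. Shortening or omitting it for the audit would make the measurement less representative of the procedure being audited.

Idle consumption between samples could well exceed that of the wash and acquisition together. However, metering all three devices over the full day captures it, and dividing by the number of cycles correctly allocates it for this hourly schedule. The room temperature is specified, and three separate days will reveal day-to-day variation.

The laboratory should go ahead with the wash as written. With high confidence, it should yield a repeatable figure for electricity per sample at hourly operation, probably dominated by the baseline draw of the cytometer and computer.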